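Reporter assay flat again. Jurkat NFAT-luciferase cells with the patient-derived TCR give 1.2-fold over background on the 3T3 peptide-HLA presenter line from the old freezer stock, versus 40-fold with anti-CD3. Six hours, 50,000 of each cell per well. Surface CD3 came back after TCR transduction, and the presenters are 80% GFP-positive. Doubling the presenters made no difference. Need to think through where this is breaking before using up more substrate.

My best bet is the presenters, since GFP doesn't prove surface peptide-HLA. Anti-CD3 shows the reporter works, and restored CD3 suggests the TCR assembles.

Before using substrate, I'll confirm the stock's allele and epitope, stain it for HLA, and stain the Jurkats for CD8. Missing CD8 is my second suspect, assuming class I restriction, since Jurkats normally lack it.

Then I'll read overnight CD69 against the 3T3s and HLA-matched human cells pulsed with 10 µM cognate or irrelevant peptide. If only the cognate-pulsed cells work, the 3T3s lack presentation or adhesion support, and I'll rebuild or replace them. If both fail, I'll add CD8 alpha and beta, then revisit chain pairing and specificity. Luciferase can wait until CD69 moves.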